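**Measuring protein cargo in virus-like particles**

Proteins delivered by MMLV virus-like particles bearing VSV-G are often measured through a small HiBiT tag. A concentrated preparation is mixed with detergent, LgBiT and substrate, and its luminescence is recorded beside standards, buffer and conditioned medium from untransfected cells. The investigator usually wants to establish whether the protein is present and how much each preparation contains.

The appropriate negative control is a matched preparation of untagged particles. Such particles can generate signal that buffer and conditioned medium never reveal. This scarcely matters when tagged particles are a hundredfold brighter, but it can account for all the apparent signal from scarce cargo. The mechanism is unsettled, and the level should be measured for each system and assay format.

Produce about three independent untagged preparations in parallel with the tagged material, ideally with the same cargo, and concentrate them identically. Quantify particles by p30 ELISA. Assay both kinds neat and after tenfold and hundredfold dilution, sharing one plate with buffer and standards.

Using buffer-subtracted values in the linear range, calculate S = T − U × (Pt/Pu). T and U denote tagged and untagged readings, and Pt and Pu denote their particle inputs. Convert the specific signal S to an amount only if it exceeds three standard deviations of the untagged preparations at that input. Otherwise, report no detection above particle background. Verify weak positives by immunoblot, since background can also be reproducible and dilute linearly.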